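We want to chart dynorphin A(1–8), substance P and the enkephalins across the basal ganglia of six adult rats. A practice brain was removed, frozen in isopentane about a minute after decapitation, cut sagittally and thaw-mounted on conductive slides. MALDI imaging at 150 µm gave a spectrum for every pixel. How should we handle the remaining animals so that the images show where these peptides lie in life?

Heat each fresh brain at 95 °C before freezing it. This follows from what a pixel records.

In a simple first-order model, signal = s × P × exp(−kt), where s is sensitivity, P is the original peptide content, k is local peptidase activity and t is the time available for cleavage. Freezing suspends the enzymes without destroying them, so t covers dissection and probably thaw-mounting and slide preparation too. Because k varies between regions, the pattern changes along with the brightness. Faster dissection shortens only the first interval, whereas heat brings k near zero for good.

Therefore, put the whole brain in a preheated conductive stabilizer, evacuate the holder, and start the structure-preserving program for fresh tissue at a fixed delay within one minute of decapitation. Finish the cycle, freeze, and store at −80 °C. Expect roughly two to six times the signal for many intact peptides, and nociceptin may become visible. Slight flattening and small voids are tolerable at 150 µm.

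Gains vary, so check regional fragment-to-parent ratios against unheated brains. A general sensitivity change cancels in this ratio, while preservation lowers it.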